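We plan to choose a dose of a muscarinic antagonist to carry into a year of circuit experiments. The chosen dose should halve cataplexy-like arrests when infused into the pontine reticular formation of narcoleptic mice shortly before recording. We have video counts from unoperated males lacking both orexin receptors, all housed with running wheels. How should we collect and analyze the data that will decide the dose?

Dose selection will wait until we know the arrest rate after vehicle. Pontine cannulation plus vehicle infusion can nearly abolish arrests, although they stay frequent after intraperitoneal saline. In these males the loss can reach about 95%, a rough figure from sparse counts, and its cause is unknown. Against our existing videos, even an inactive dose could appear to meet the target.

1. We will record four to six mice with reliable arrests before surgery, after recovery without infusion, and after vehicle, twice at each stage. We will also score wheel running, since reduced activity might contribute to a drop.

2. If arrests fall only after infusion, we will try habituation, remote delivery or a longer delay before recording. If the implant alone lowers them, we will try longer recovery, smaller hardware or another trajectory. None is an established remedy, so we will measure again after any change.

3. We will simulate counts from the measured vehicle mean and variability, impose a halving, and find the number of mice giving 80% power, allowing for the number of doses tested. Because the pilot is small, we will repeat this with a lower plausible mean.

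4. After a week of recovery, each mouse will receive vehicle and every dose in random order, four or five days apart. We will infuse 50 nl over 6 minutes, 30 minutes before a three-hour recording that starts 30 minutes before lights-off. This schedule does not prevent the drop, and any change adopted in the pilot will carry over.

5. We will estimate each dose's rate ratio against vehicle, with its confidence interval, using a negative binomial model with a random effect for mouse.

If vehicle leaves frequent, stable arrests, we will select the lowest dose that convincingly halves them. If it leaves almost none, we will study suppression by another route.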